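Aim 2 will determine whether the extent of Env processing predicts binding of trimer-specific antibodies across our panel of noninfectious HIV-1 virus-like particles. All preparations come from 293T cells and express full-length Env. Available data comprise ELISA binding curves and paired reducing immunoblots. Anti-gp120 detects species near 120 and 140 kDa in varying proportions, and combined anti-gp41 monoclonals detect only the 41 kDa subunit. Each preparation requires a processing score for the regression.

We will score the 140 kDa species as probable gp160 and verify it before fitting. Combined anti-gp41 antibodies can miss precursor despite strong gp41 staining, so trusting them could falsely score every preparation as completely cleaved.

Because that observation derives from one clone, each Env will be probed with an epitope-matched antibody to the membrane-proximal external region, with comparable gp160 and Env-free controls. Specific reactivity of the upper species alone, however slight, will support precursor, with deglycosylation and lectin blots as corroboration. Approximate scores will then be lower/(lower + upper), using anti-gp120 intensities.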